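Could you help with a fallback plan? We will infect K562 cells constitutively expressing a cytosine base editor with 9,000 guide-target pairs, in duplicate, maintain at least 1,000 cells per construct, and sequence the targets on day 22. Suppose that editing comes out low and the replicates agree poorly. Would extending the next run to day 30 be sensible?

Random drift is the usual suspect, but your coverage makes it unlikely. I'd look instead at the weeks of growth under a possible handicap, which favour the least handicapped cells however large the culture. Something similar follows editor delivery with the reagent polyethylenimine: the edited share can shrink, probably because those cells took the most toxic dose and lag behind.

In your flasks, cells with weak editor activity may be gaining, so another week could make your guides look worse still. Toxicity hasn't been proved, but editing and agreement can both deteriorate in this system from about three weeks.

Go earlier. Collect days 10, 14 and 17, with samples on days 3, 6, 21 and 27 to trace the curve. Keep consecutive days where editing is near its peak and replicates agree. Then, within each replicate, divide their summed edited reads by their summed total reads.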